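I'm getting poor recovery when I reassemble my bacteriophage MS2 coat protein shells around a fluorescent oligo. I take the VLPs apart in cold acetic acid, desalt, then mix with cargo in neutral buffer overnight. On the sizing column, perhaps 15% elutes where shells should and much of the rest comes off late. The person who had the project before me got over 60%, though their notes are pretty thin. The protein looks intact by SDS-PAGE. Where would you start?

My first suspect is the cargo, since late material suggests unassembled dimer. Check whether your predecessor's oligo carried the TR (pac) stem-loop that triggers assembly, and run the late fractions on a gel, because free oligo also absorbs at 280 nm.

1. Test small reactions with your oligo, TR and yeast tRNA. If only the controls assemble, add TR to your cargo and titrate the ratio.
2. If all fail, suspect protein handling. Desalt into 1 mM acetic acid, keep it cold, use it immediately, and aim for at least 15 µM dimer.
3. Check the final mixture's pH, since acid carryover blocks assembly. If it's low, collect a narrower desalting peak.

Failing that, try 0.25 M TMAO for 48 hours at 4 °C.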